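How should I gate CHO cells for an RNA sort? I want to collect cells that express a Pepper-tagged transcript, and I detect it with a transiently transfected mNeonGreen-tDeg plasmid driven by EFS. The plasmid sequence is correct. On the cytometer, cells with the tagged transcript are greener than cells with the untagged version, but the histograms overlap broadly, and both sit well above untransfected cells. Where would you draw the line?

Fix the reporter's expression level before drawing a gate. Cells without Pepper should be nearly dark. They stay dark only while degradation keeps up with synthesis, and yours are probably making too much reporter. No gate can cleanly separate populations that overlap so much.

EFS has a reputation for being moderate, but in transiently transfected HEK293T cells it can leave controls bright and give only about twofold activation. There you can expect around tenfold from UbC and around sixfold from miniCMV, which is weaker and yields less signal. The evidence is narrow, applying to a four-copy reporter at 24 hours, and overload has not been measured directly. CHO cells need their own comparison.

1. Move the same reporter under UbC and miniCMV, and keep EFS as a reference. Using less EFS plasmid might help, but you would have to test that too.

2. Transfect each with and without Pepper, keeping aptamer expression comparable across promoters. Include untransfected cells, and measure at the time you intend to sort.

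3. Calculate activation = mean fluorescence with Pepper / mean fluorescence without Pepper. Report whether you subtracted autofluorescence, since subtraction raises the ratio.

4. Take the highest ratio that also has a nearly dark control and enough signal to sort on.

5. Compare with a reporter lacking tDeg under the same promoter. A working degron should remove roughly nine tenths of the fluorescence, and the proteasome inhibitor MG132 should restore some. If the control still glows, compare reporter transcripts by qRT-PCR and go to a weaker promoter.

6. If the positives are too faint, make each molecule brighter. A twelve-unit split-GFP design can give a few times the contrast of four tandem fluorescent proteins under miniCMV.

If you later image a nuclear RNA, add an N-terminal nuclear localization signal and confirm switching. For this sort, set the gate above the control of your chosen construct.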